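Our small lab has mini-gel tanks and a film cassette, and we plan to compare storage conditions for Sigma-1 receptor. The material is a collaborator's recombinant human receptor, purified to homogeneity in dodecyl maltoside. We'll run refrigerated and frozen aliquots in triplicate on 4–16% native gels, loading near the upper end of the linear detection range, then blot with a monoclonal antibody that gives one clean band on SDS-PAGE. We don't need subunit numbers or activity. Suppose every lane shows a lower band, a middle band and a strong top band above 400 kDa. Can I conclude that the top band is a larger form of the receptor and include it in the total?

A Sigma-1 receptor subunit is about 25 kDa, and a dodecyl maltoside micelle adds roughly 70 kDa. A solubilized monomer might therefore migrate around 100 kDa and a trimer around 150–250 kDa. Bound detergent makes soluble markers unreliable for counting subunits, but it is unlikely to carry the smallest species above 400 kDa while two faster forms resolve in the same lane. The receptor readily self-associates, so a larger assembly is physically reasonable.

In a lysate, such a band could be a cross-reacting protein or receptor bound to a large partner. Here the material is homogeneous and the antibody gives one clean band on SDS-PAGE. A trace contaminant would have to bind far more antibody per unit mass than the receptor does to produce a strong band, and it would be too scarce to shift much receptor by binding to it. Empty micelles offer no epitope. The band could contain either ordered oligomers or small soluble aggregates, but both are receptor, and neither activity nor subunit number is required.

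Film saturates easily, which could cause a strong band to be undercounted. However, the load is within the linear range, and dividing it among three bands puts only a fraction in each. Large species may also transfer or expose their epitopes somewhat differently, so the sum represents total immunoreactive signal. That can alter the weight given to the top band, but omitting it would discard a major part of the signal and make any storage-induced association look like loss of protein.

The risk of misassignment is small. The top band can be read as a larger form of the receptor and included in the total.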